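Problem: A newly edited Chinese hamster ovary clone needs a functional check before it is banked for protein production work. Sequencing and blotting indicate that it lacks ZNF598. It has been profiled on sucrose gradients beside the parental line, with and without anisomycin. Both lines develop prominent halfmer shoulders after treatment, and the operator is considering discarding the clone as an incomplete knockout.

Halfmers form under anisomycin even in human ZNF598 knockouts, so they are no reason to discard this clone. Look instead for a weakened shift from polysomes into both 60S and 80S.

Measure these three as shares of total ribosomal absorbance, excluding the shoulders from each, and subtract each line's untreated values. A true knockout should lose fewer polysomes and gain less 60S and 80S than its parent, across replicates. This pattern rests on one human line, so verify it in hamster cells by checking that restoring ZNF598 restores the shift.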